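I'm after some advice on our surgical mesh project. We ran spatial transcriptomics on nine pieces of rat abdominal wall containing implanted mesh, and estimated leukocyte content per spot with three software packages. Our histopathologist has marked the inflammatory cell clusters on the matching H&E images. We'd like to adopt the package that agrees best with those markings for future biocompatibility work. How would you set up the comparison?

I'd begin by verifying the unmarked tissue. Hand markings can skip entire dense clusters, making a package that detects them look inaccurate.

1. Merge all three packages' unmarked outliers (above the slide's upper quartile plus 1.5 interquartile ranges).
2. Include as many random spots, and some marked ones.
3. Have another histopathologist grade infiltration from 1 to 3 on shuffled, spot-sized crops, with origins and estimates concealed.
4. Run a one-sided rank-sum test of outliers against random spots.

Elevated grades resembling marked tissue suggest skipped clusters. Choose a package only if its lead survives both correcting reviewed spots and dropping disputed ones.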